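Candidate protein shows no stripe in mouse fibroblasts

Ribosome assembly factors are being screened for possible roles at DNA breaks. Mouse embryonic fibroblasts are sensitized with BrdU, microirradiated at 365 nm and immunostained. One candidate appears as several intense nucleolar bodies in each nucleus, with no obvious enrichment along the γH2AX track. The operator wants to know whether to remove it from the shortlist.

Dropping the candidate now could discard a protein that is recruited. Intense nucleoli make weak stripes hard to see and may leave too little free protein to form a clear one.

**Remedy:** Try nucleolar release before irradiation. Start with 40 nM actinomycin D for one hour, and find the lowest dose that lowers nucleolar and raises nucleoplasmic staining in undamaged fibroblasts. Repeat the assay at that dose, matching exposure between dishes and retaining the drug during medium changes. Include fixation at 30 minutes. Record the percentage of γH2AX tracks carrying the candidate in 20–30 cells per preparation, over three experiments.

**Dose:** Stay selective for RNA polymerase I, since inhibiting polymerase II can impair recruitment itself. Verify continued nucleoplasmic transcription with ethynyl uridine.

**Controls:** Check γH2AX after the drug alone, which intercalates into DNA and causes nucleolar stress, and irradiate untreated cells alongside.

**Limits:** The benefit is established only qualitatively, for EXOSC10 in HeLa cells, so treat this as a pilot. Stripe strength and timing may change. Exclude the drug from follow-up assays of repair or downstream factors.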